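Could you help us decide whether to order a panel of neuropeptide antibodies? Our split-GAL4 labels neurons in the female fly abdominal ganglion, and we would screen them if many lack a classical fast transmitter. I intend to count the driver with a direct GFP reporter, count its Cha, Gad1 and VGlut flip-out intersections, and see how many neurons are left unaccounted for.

Leave that subtraction out of the decision. In at least one line in this tissue, the three intersections total almost double the separately counted driver, so even a zero remainder could conceal neurons that none of them labels.

List all four counts separately, with spread and animal numbers, and compare the intersection total with the driver. A total that fits still does not establish that the cells belong to it. Since peptides also commonly coexist with fast transmitters, order a small pilot panel, stain the parent genotype, and expand the screen if its GFP cells carry peptide signal.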